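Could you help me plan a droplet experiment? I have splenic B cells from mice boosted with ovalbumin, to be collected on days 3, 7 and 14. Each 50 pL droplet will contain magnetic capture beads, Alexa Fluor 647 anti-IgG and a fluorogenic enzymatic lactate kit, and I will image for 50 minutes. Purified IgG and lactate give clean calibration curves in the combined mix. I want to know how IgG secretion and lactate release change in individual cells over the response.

Most people would go straight from those curves to converting each bead-to-droplet ratio into IgG. Your standards contain no cells, though. With the lactate kit present, some live B cells destroy Alexa Fluor 647 fluorescence throughout their droplets, apparently by oxidation, and a ratio can hide that loss. Be prepared for anywhere from a tenth to over half of occupied droplets to fade. Because the share varies with immunization and timing, it could distort your time course.

Qualify the assay first, including your most activated cells. The first two runs matter most.

1. Encapsulate live cells with beads and probe but no kit, giving reference fading and secretion distributions.
2. Encapsulate the same preparation with the complete mix, using neighboring empty droplets to control for photobleaching.
3. Repeat the complete mix with about 10 mM N-acetylcysteine, both as a 30-minute pretreatment and inside the droplets. Keep this diagnostic, since it may alter the cells and lactate chemistry.
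4. Run cell-free complete mix with added lactate to see whether the reaction alone causes fading.

Image about every ten minutes throughout. Before calculating secretion, extract whole-droplet intensity I in the dye channel and compute:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

Flag losses above the median plus three standard deviations of occupied, kit-free droplets. The cutoff may be near 10%, but derive your own. Inspect flagged droplets for tracking or stitching errors, and check that N-acetylcysteine returns their frequency to baseline.

Report the flagged fraction for every day, recording those cells' IgG as unmeasurable, never zero. Simply dropping them favors cells with lower lactate release and, on weaker evidence, higher IgG secretion. Estimate that bias by comparing secretor frequency and rates among unflagged cells with a parallel kit-free run. Wherever many droplets fade, take your population IgG results from the kit-free run.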